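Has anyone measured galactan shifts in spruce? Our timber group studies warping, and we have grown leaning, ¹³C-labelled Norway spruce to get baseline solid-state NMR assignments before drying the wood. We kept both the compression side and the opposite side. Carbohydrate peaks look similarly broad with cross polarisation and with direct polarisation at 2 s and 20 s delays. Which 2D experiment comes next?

Best answer: Mobility-selective INADEQUATE is the standard choice, but it poorly resolves compression-wood galactan, which is rather immobile and disordered before any drying. The evidence comes from pine, though your broad peaks point the same way.

Acquire matching cross-polarisation proton-driven spin diffusion (CP-PDSD) spectra of both sides, mixing for 30 ms. Extract galactose C4 traces at 78.5 ppm for 4-linked units and 69.5 ppm for terminal units. Calculate compression minus k times opposite, starting with k matching cellulose at 89 ppm. Assign each residue from peaks whose positions survive changes in k.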